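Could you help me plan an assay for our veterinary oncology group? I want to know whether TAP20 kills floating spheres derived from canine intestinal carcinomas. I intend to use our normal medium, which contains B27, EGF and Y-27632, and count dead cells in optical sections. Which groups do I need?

You need four: spheres grown with and without Y-27632, each given vehicle or drug. In human colon cancer spheres, this supplement abolishes TAP20's core killing, so your normal medium could conceal a response. Labs' results differ, and dog cultures need their own check.

Compare cores within each medium, and confirm that the vehicle spheres stay alive and growing. If both comparisons are negative, check TP53 and blockade of starvation-induced ATF4.

If only unsupplemented spheres respond, report both results without claiming resistance. If supplemented spheres don't respond and unsupplemented controls stall, record sensitivity as undetermined.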